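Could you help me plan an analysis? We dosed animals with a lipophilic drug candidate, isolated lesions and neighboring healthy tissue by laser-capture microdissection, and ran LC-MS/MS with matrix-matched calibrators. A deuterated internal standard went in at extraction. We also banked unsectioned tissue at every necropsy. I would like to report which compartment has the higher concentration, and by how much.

Plan on assaying conventional homogenates of trimmed lesions and healthy tissue from those same animals. Microdissection can underestimate each compartment by a different amount, even flipping their order, and standards introduced at extraction miss earlier losses and unreleased drug.

Within each tissue, take the geometric mean of the animals' microdissected-to-homogenate concentration ratios. Divide that tissue's microdissection results by this factor, carrying its uncertainty along, and then compare compartments. Your compound may need no adjustment, but until you check, report only that it reaches both.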